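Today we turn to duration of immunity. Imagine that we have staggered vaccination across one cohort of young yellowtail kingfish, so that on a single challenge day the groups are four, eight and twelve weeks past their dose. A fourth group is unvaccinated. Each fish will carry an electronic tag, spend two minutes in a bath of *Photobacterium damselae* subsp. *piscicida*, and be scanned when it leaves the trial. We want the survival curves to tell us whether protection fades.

Those curves can separate only if unprotected fish get sick. Your instinct will be to add more bacteria, but sound skin and mucus seem to exclude this organism well. Even at 10⁷ CFU/mL, a short dip produces few, scattered deaths. Give every fish the same small entry site, and mortality begins to follow dose.

So first obtain ethical approval that includes wounding, and implant the tags early enough to allow two to three weeks of healing.

About three weeks before challenge, run a pilot, because the evidence for cutting is narrow and does not extend to vaccine protection. Try 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL on cut, unvaccinated fish from your cohort, about twenty per dose, split between two tanks. Include intact fish for comparison. Look for rising mortality in both tanks, and choose the concentration giving 60–80%, probably 10⁶–10⁷ CFU/mL.

Now comes the crucial step. On the day, someone blind to treatment anesthetizes each fish and makes a single scalpel cut of 1–2 mm on its tail. The fish goes promptly into the aerated seawater bath for two minutes. Confirm the concentration by plate count, and note any accidental injuries.

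Then divide all four groups evenly among tanks at about 22°C, so that a bad tank cannot masquerade as fading immunity. Will they infect each other? Uninjured fish rarely catch this from their neighbors. Freshly cut fish might, so place cut fish given a sterile bath both in the shared tanks and on separate water. That distinguishes transmission from handling losses.

Euthanize moribund fish, and test them and the survivors by kidney culture and PCR. For each interval, relative percent survival is 100 × (1 − vaccinated mortality/control mortality).

Remember that you have bypassed the skin and may miss immunity acting there. If cutting is unacceptable, intraperitoneal injection also gives a dose response.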